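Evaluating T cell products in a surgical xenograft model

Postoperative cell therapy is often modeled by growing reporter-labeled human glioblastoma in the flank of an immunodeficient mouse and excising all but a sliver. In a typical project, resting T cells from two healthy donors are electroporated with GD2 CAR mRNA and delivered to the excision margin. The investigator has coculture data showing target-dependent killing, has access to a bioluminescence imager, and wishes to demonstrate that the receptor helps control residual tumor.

A quick tally of one-month remissions can mislead in either direction. Against saline, it credits the CAR with cures that ordinary T cells would have achieved. Against mock cells, it can make an active CAR appear useless, because unexpanded mock cells may clear roughly 80–100% of these tumors despite killing poorly in culture.

**Check the room for improvement.** Plan on 85–90% mock remission. Comparing rates p₁ and p₂ with 80% power at two-sided 5% significance takes about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm. A rise from 85% to 95% demands around 140.

**Move the primary endpoint forward.** This is the most consequential choice. Transient CAR cells act during approximately days 2–8, and control tumors begin shrinking near the end of that period. Acquire a postoperative image and further images at two-day intervals through day 8. Compare changes in log bioluminescence with donor-matched mock cells, retaining late remission as a secondary outcome. For a standard deviation σ of that change and a desired difference Δ, allow 16(σ/Δ)² + 1 mice per arm, which is 17 when the two are equal.

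**Consider brief expansion.** About five days of expansion tends to lower background remission to around half. It also reduces graft-versus-host disease, which can kill responding animals.

**Standardize the remnant.** Aim for about 90% removal and set an imaging cutoff for enrollment. With only about 75% removed, expect progression.

**Run a pilot for each donor.** Estimate σ, how long the CAR is expressed, and when mock regression starts, then prespecify the window. Its usual timing derives from two doses of expanded cells and must be verified for resting cells or a single injection.

**Establish specificity.** Add saline and irrelevant-CAR arms. The targeted product should diverge early from both mock and irrelevant-CAR cells.

These planning rates rest on few animals and donors, and true mock remission could be as low as about 60%. They should not be applied to bulky or intracranial tumors, systemic delivery, or immunocompetent hosts.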